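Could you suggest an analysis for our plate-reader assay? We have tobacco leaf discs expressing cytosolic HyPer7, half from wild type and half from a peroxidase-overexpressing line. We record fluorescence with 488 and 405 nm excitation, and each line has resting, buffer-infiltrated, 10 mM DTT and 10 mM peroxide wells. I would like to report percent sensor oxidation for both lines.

Each well's ratio, R = F488/F405, reflects both the reagent and the tissue's reaction to it. In peroxidase overexpressors, DTT can oxidise HyPer7, so using each line's DTT wells as zero can manufacture a difference.

Compare DTT with buffer at three minutes. Unless it lowers R, take Rmin from discs expressing cytosolic ascorbate peroxidase without DTT, verified against discs lacking that enzyme. Failing that, use wild-type endpoints throughout, labelled accordingly, provided peroxide maxima agree. Calculate 100 × (R − Rmin)/(Rmax − Rmin). Evidence for this reversal is limited, so let your buffer wells decide.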